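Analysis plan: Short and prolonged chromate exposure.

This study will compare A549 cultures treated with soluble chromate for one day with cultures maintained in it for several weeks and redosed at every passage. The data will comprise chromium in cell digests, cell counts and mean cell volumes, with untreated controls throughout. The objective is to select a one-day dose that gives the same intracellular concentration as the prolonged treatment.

The usual first move would be to project the 24 h concentration upward until division balances uptake. We will avoid this because passaged cultures can stabilise near a third of that concentration, even when redosed and growing slowly. As this ratio is poorly established, we will first confirm the chronic plateau by weekly measurement in a two-week pilot. Using background-corrected values, we will estimate the match as acute test dose × chronic burden / acute test burden. We will bracket this probably lower dose at the chronic harvest density and interpolate the final choice.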